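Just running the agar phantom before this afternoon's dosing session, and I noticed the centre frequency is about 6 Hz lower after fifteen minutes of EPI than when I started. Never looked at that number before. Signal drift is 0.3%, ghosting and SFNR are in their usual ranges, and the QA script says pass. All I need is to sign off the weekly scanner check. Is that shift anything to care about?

No, that's normal, and you can sign off the check. EPI warms the gradients and nearby passive shims, shifting the field slightly. Your 6 Hz over fifteen minutes is 0.4 Hz per minute, an ordinary amount, and your other QA numbers are fine. The scanner resets the centre frequency during prescan, so go ahead with this afternoon's session.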